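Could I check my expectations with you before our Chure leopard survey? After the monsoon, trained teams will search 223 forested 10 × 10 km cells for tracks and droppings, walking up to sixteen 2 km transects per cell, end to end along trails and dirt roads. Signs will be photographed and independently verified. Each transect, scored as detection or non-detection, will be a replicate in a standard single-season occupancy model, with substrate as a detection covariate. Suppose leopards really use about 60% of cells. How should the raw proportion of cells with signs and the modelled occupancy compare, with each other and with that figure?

I start with what a detection records: a leopard walked this stretch recently and left a sign that survived. If no leopards were present, I could still get detections from dogs, hyenas or young tigers. Verified photographs should keep that small for tracks, though I would exclude ambiguous droppings unless DNA confirms them. Hard ground can hide signs, which your substrate covariate reasonably addresses.

What troubles me more is that leopards travel along trails and roads for kilometres, and your transects run end to end along those same routes. One night's walk can score two or three successive transects. The standard model treats these as independent successes, concludes that leopards are easy to detect, and so reads blank cells as almost certainly unused.

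Would sixteen transects make that harmless? As a rough illustration, I will suppose that 20% of transects in used cells carry signs. If they were independent, only about 3% of fully surveyed used cells would be missed. If the same signs came in runs of two or three, each cell would average only about 1.3 runs, and roughly a quarter would be blank. Meanwhile, cells with signs would show about four positives each, so the model would infer that almost none had been missed. The bias would be small only if nearly every used cell yielded several separate encounters, which I would not count on, especially in partly surveyed cells.

I therefore expect the raw proportion to be lowest, the modelled occupancy somewhat higher, and both below 60%, with misleadingly tight intervals. In my illustration both land near 45%, though the real shortfall depends on your data. I would record transect order and fit a correlated-detection occupancy model, with sign presence depending on the preceding transect, keeping substrate as a covariate. That should bring the estimate closer to 60%, with wider uncertainty.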